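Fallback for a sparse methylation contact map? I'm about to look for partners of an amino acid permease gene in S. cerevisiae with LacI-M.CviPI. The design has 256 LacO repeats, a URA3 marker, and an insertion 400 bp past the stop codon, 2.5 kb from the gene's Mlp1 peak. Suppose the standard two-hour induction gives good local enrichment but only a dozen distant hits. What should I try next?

Look at how much freedom your enzyme has. It is bound to a stretch of DNA that is itself tied down a short way off. A label delivered by contact can only spread as far as its carrier travels, and a carrier on a short leash probably keeps revisiting the same few neighbours.

Your leash is the 2.5 kb between the array and the pore attachment that Mlp1 marks. A dozen hits would be ordinary at that spacing, and wouldn't establish that the permease gene has few partners. Good local enrichment would show that the enzyme works, while telling you nothing about its long-range sensitivity. Adding inducer wouldn't lengthen the leash, either.

I'd move the array. Viewpoints 6–9 kb from a pore site pick up several times as many distant contacts as those within about 3 kb, sometimes over ten times as many. Aim for 7–9 kb, after checking the Mlp1 track on both sides of the new position. Keep the 256 repeats and the weak two-hour induction so that the maps are comparable, and count hits beyond 30 kb or on other chromosomes. If placement was the limit, the list should grow substantially, with your original dozen likely to rank near the top.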